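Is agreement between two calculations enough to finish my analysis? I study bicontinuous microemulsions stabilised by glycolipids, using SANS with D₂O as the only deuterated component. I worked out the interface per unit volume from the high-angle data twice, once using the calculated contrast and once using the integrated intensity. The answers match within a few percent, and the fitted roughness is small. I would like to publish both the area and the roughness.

No, because K/(2πΔρ²) and πφ(1−φ)K/Q share the Porod amplitude K. If extra scattering inflates K, both areas rise together. Large hydrated sugar groups probably contribute such a signal, which also offsets the damping and makes the roughness t look small.

A better cross-check comes from the peak. Extract its period d with the Teubner–Strey model and form a = (d/2)(S/V)/[φ(1−φ)], taking φ as the oil proportion of the combined oil and water. Bicontinuous structures should give roughly 6–7. A distinctly larger number points to an exaggerated S/V, though this is geometric inference and not a direct area measurement.

Above all, see whether the tail model holds. With the background independently constrained and removed, q⁴exp(q²t²)I should be constant past the peak. Try other plausible backgrounds and t values, keeping the whole window. A stubborn bulge or upturn means failure, a particular risk for deprotonated di-rhamnolipid without salt.

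In that case, publish d and the correlation length, leave out t, and omit the area or call it a probable overestimate. If you find a plateau, label area and roughness as apparent.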